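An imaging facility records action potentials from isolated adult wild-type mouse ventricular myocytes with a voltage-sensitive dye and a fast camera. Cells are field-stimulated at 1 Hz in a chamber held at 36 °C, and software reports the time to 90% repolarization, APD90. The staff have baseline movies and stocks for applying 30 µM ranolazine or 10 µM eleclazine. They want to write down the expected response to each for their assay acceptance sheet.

The fluorescence trace follows membrane voltage, which falls at a speed equal to net outward current divided by capacitance. The camera therefore sees the combined effect of every current a drug touches.

Suppose net outward current over part of the falling phase is N. Blocking inward late sodium current adds an amount a, while effects on other channels subtract an amount b. For that part of the trace,

treated duration/baseline duration ≈ N/(N + a − b).

Listing both drugs as shortening controls assumes that a exceeds b for each. That holds for the more selective eleclazine at 10 µM, even in wild-type cells, suggesting that their small late current matters. Ranolazine at 30 µM instead prolongs APD90 while inhibiting late current, implying that b wins. Mice have very little of its best-known off-target current, IKr, so some other, unidentified action is presumably responsible.

Build the sheet as follows.

1. Enter shortening for eleclazine and prolongation for ranolazine. Never reject a run because ranolazine failed to shorten APD90.
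2. Image each cell before and during one drug, and calculate 100 × (APD90 after − APD90 before)/APD90 before.
3. Give vehicle cells identical timing and illumination to reveal drift.
4. If the frame rate resolves early repolarization, also report triangulation, APD90 − APD25, since effects may be confined to the tail.
5. Confirm inhibition in patched cells from the same isolation at the same concentrations. Every ten seconds, step from −120 to −20 mV for one second. Subtract the current persisting after N-methyl-D-glucamine replaces bath sodium, integrate over 350–800 ms, and normalize to capacitance. Inhibition by both drugs alongside opposite optical responses points to additional ranolazine targets.

The supporting evidence is slim, so set numerical tolerances from your own pilot movies. Recheck the directions before changing concentration, pacing faster or imaging whole hearts.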